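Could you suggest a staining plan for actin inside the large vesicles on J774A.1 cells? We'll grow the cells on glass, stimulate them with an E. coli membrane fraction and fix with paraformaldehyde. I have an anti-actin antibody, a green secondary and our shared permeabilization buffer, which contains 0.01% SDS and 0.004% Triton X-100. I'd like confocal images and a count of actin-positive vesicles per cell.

Large vesicles on these cells remain easy to detach after paraformaldehyde fixation. Your shared buffer is strong enough to strip them off, leaving pits in the cell surface, so use a mixture about seven times weaker.

1. Fix for 45 minutes at 37 °C in 4% paraformaldehyde in PBS, and rinse gently. At every exchange, run liquid down the well wall and avoid shaking.
2. Add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton X-100 to 9.79 mL of PBS. The final concentrations are 0.0015% and 0.0006%.
3. Apply this for 8 minutes at room temperature, followed by one careful PBS wash.
4. Block in 5% bovine serum and wash. Give the anti-actin and the secondary an hour each in PBS, with no detergent in these solutions or their washes.
5. Mount with DAPI and collect your confocal images.

Many vesicles will stay attached, but many others will still be lost. Handle every coverslip alike, and report your result as at least that many actin-positive vesicles per cell.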